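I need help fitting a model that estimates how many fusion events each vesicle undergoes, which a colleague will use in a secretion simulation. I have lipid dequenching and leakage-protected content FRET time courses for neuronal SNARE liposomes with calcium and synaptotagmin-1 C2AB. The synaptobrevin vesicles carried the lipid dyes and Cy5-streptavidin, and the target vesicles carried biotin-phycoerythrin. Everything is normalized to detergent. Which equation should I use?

The same SNARE reaction can give very different lipid and content amplitudes depending on which vesicles carry which probes, especially with C2AB. A fit to your present curves could pass that labeling effect into the simulation as an event count.

Before fitting, make the reciprocal pair, with dyes and Cy5-streptavidin in the target vesicles and biotin-phycoerythrin in the synaptobrevin vesicles. Confirm equivalent size, lipid concentration, protein incorporation and probe spectra. Record both pairs in parallel for every modeled condition, across independent preparations.

If they differ beyond preparation variability, give your colleague both datasets but no event count. Neither curve is necessarily correct, averaging does not help, and no general correction factor exists. Uneven participation or dye transfer may be responsible.

If both readouts agree, calibrate. Measure E = 1 − F/F₀ at several dye densities in both membrane types, using dilution-corrected donor intensities before (F) and after (F₀) detergent. From starting density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x). Titrate the content probes against each other too, and then fit.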